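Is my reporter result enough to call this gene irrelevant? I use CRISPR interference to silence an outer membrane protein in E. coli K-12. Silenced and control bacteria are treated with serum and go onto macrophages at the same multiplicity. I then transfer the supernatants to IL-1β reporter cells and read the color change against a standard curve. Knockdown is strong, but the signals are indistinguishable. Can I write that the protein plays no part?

That sentence could turn a real contribution into a false negative. Silencing, like deletion, can make bacteria easier to engulf, especially once serum has opsonized them. More bacteria inside, each less stimulating, could produce the same color.

Repeat with both cultures, each with and without opsonization. Spin them onto the macrophages, wait half an hour, and give an hour of gentamicin, having checked that it kills both. Wash, lyse, and plate. Express the recovered count as a percentage of your plated inoculum. Leave sister wells in antibiotic for the reporter assay and a final count.

Then run an inoculum series and compare IL-1β where the internal counts match. A deficit appearing there supports a masked contribution. Alternatively, block entry of both cultures with cytochalasin D, confirm that by plating, and control for drug carryover onto the reporters.

You need one of those tests before blaming uptake, because IL-1β sometimes needs no ingestion, and opsonization itself can lower it. For now, write that release was similar at equal opsonized input and that the protein's role remains open.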